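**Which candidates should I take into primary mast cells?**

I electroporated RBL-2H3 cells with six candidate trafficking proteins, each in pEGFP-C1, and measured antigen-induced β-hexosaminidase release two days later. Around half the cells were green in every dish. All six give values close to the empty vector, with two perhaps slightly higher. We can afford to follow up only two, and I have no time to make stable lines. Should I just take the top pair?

**Best answer**

Release from a well pools every cell in it, so your nongreen cells are cutting each effect roughly in half. Your top pair could be noise.

Repeat with one day of G418 before choosing. Although stable lines take a week or more, 24 hours can bring electroporated RBL-2H3 to nearly 90% positive, and your backbone already confers resistance.

Electroporate at least twice your usual cell number and allow 24 hours of drug-free recovery. Give every dish, including the empty vector, 0.6 mg/ml G418 from 24 to 48 hours. Wash off dead cells, replate equal viable numbers, sensitize with IgE and stimulate. Calculate release as supernatant activity divided by supernatant plus lysate activity, with unstimulated wells for each construct.

This shortcut rests on one laboratory's experience, so check the green fraction of live cells by flow cytometry, with and without drug. Similar purity across constructs also makes the ranking fairer. Then choose the largest reproducible effects, and reject nothing unless a known enhancer, such as Munc13-4, works in the same run.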